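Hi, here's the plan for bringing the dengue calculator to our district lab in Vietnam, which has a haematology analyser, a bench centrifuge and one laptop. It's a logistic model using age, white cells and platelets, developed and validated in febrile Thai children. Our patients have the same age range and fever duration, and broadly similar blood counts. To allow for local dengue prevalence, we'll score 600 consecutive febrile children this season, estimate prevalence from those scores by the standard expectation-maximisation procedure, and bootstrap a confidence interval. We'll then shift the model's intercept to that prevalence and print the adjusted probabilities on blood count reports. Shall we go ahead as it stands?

Let's start with what the expectation-maximisation step assumes. It treats our children as a mixture of dengue and non-dengue cases, each with the same distribution of age and counts as in Thailand, and finds the proportion that best fits. If only prevalence has changed and the original model is calibrated, shifting the intercept is the right correction.

Matching age and fever duration helps us, especially as platelets and white cells change by day of illness. Six hundred consecutive children should also keep sampling error manageable, and the laptop is ample. But we still need the non-dengue group to look the same, and that group is whatever else causes fever in our district this season. Influenza and other viruses can lower white cells, while rickettsial infections and malaria can lower platelets. If we have more of these, the procedure will count some as dengue and raise every child's probability.

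Can the broadly similar blood counts reassure us? They describe the mixture, so less dengue plus more dengue-like illness could give much the same totals. Nor will the bootstrap help, because it resamples the same undiagnosed children and can put a narrow interval around the wrong prevalence. Nothing in our plan compares a prediction with a local diagnosis, yet clinicians would use the printed number when deciding whom to monitor and whether to look for a treatable alternative.

We can obtain diagnoses with the equipment we have. The centrifuge lets us separate serum for prompt, chilled transport to a reference laboratory for RT-PCR or NS1 testing, with serology for later presenters. We should test all 600, or a random subset if cost requires, regardless of score. Those results let us estimate the intercept directly and see whether the slope also needs recalibrating.

So we should not go ahead as it stands, because the risk of systematically misleading probabilities is real and invisible to our checks. We should run the calculator silently this season and print its output only once local diagnoses support the calibration.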